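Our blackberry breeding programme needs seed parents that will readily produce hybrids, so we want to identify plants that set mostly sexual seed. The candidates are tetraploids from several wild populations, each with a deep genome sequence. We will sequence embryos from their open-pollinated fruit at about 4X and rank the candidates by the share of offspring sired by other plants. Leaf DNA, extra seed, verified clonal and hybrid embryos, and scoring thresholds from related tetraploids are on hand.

The ranking will rest on each candidate's measured agreement with her own DNA. A genotype with high background error can make clonal embryos appear hybrid, so the existing thresholds could put a largely clonal plant at the top. Equal ploidy, depth and chemistry offer no guarantee. How often this happens in blackberry is unknown, and the controls below will reveal whether our plants are affected.

First, make one to three independent libraries from every candidate's leaf DNA and run them at 4X with her embryos and the verified controls. Subsampling her deep sequence cannot replace this, because it does not repeat library preparation.

Second, select confident biallelic SNPs with at least 10–12 supporting reads, keeping one per kilobase. Compute 100 times matching sites divided by compared sites, once for maternal homozygous sites and once for heterozygous sites. Each score needs at least 50 sites.

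Third, graph the leaf libraries by candidate. Pool those that agree and give any low group its own model. Embryos scoring like their mother's leaf libraries provide no evidence of outside pollen. Leave a uniformly failing family unranked until those libraries exist.

Fourth, fit fifth-percentile quantile regressions to the leaf libraries and verified clones, testing depth and control type as predictors. Where a group has no verified clones, reduce its heterozygous threshold by the gap between the fifth percentiles of ordinary leaf libraries and verified clones.

Fifth, combine the scores. Two failures suggest outcrossing, while a heterozygous failure alone suggests selfing. A homozygous failure alone points to an outcrossed unreduced egg or a similar pollen parent. Two passes indicate a clone or possibly a selfed unreduced egg. Expect each threshold to exclude about one true clone in twenty.

Finally, measure embryo-to-endosperm ratios by flow cytometry on seed from the same picking for unusual or borderline families. Adjusted thresholds can still overlook clones, so resolve disagreements before choosing parents.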